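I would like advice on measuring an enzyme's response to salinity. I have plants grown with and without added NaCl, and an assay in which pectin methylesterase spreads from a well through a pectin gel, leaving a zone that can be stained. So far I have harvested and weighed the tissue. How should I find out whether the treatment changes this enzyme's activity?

Make salt a variable in the gel itself. It seems to speed up existing enzyme, so once extraction strips away the original ions, treated and control samples can look identical.

Use 500 mM KCl for extraction, keeping NaCl out of your controls. Run matching portions of at least three independent extracts on plain gels and gels supplemented with 100 mM NaCl. Wider zones with salt indicate direct stimulation.

Then probe wall pectin from both sets of plants with the 2F4 antibody. More de-esterified pectin after treatment supports, without proving, stimulation in living tissue.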